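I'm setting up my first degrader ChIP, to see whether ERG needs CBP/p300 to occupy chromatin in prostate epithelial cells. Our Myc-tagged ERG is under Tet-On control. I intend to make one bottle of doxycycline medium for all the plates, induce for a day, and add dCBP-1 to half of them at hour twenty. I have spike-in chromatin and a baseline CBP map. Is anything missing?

You may need two bottles, because the quantity to hold constant is nuclear ERG. Four hours of CBP/p300 loss can be enough to lift Tet-On expression, and additional ERG could keep peaks tall while each molecule binds less well. Your spike-in tracks technical variation and cannot separate those effects.

Run a pilot with your exact timing and measure nuclear Myc-ERG on a quantitative blot. The increase has been described in a single line, so yours may need no adjustment. If the bands differ, keep the vehicle dose fixed, ideally giving physiological expression, and try a range of doxycycline doses with dCBP-1. Use whichever matches. Borrowing another laboratory's dose or dividing signal by band intensity will not do this reliably.

On ChIP day, verify ERG levels and CBP/p300 destruction from the same batch. Compare signal within CBP-rich and CBP-poor sites separately, without relying on peak totals, and follow up with A-485 after another abundance check. If matched ERG stays put, CBP/p300 is largely dispensable for maintaining its occupancy over those hours.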